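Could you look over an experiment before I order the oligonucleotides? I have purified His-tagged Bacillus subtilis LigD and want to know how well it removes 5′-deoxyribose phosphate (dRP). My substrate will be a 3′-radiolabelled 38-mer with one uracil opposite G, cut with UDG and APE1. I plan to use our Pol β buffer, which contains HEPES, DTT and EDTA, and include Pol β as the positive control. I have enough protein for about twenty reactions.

Change the buffer first. Your substrate has a one-nucleotide gap, and this LigD releases dRP detectably only once that gap is filled. Your conditions prevent synthesis, so LigD would look inactive while Pol β worked.

1. Leave out the EDTA and add 0.6 mM MnCl₂. Since the template base is G, compare no nucleotide, 10 µM dCTP and 10 µM CTP. Expect CTP to favour sealing.
2. Also order two adjacent strands that pair with every template base. Give the downstream strand a 3′ label and an extra, unpaired, 5′-phosphorylated deoxyuridine. UDG alone turns this into a nick with a dangling dRP. Assay it without nucleotide, with and without manganese.
3. Incubate about 60 nM LigD with 0.5–1 nM DNA for 30 minutes at 30°C. Add fresh NaBH₄ to 100 mM on ice and run 20% urea-PAGE.
4. Sum the 5′-phosphate, adenylated and ligated bands, then divide by that sum plus the remaining dRP band. Correct against matched no-enzyme lanes.

LigD can purify already adenylated, so sealing may occur without ATP. Check that sealed product survives alkali before counting it as release.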